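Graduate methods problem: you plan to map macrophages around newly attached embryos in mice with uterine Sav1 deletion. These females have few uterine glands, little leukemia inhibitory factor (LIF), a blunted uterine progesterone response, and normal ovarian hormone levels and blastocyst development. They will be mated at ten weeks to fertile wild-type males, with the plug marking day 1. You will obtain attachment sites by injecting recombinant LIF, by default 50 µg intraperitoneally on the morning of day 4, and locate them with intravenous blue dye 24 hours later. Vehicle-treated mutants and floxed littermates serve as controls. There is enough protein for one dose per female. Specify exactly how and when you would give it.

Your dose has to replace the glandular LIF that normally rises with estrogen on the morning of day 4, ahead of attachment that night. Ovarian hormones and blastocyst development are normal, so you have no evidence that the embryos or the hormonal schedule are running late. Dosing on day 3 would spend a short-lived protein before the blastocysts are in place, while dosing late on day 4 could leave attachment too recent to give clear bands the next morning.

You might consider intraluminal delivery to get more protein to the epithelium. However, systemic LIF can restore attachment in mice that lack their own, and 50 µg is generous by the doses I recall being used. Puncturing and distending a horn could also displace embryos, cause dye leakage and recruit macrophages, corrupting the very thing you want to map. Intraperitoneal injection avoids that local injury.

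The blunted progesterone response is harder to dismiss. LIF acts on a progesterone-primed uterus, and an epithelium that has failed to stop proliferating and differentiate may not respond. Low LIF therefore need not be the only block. The question is whether priming is permanently inadequate or merely slow. If it is slow, the embryos and hormones could be on schedule while the uterus lags behind them, and a later dose could succeed where the default fails. Your description allows either possibility and gives no length for any delay.

The answer has been observed experimentally and cannot be reasoned out: receptivity after uterine Sav1 deletion can lag by roughly a day, with LIF alone restoring attachment on day 5 but not day 4, while extra progesterone beforehand helps only partly. This is evidence from a single mutant line, so confirm it in a few uninjected females. Progesterone targets such as Ihh and Hdc should be low on day 4 and approach day 4 control levels on day 5. If they never recover, waiting is unlikely to help.

Give the full 50 µg as one intraperitoneal injection at 09:00 on day 5, with dye and collection 24 hours later. For the macrophage map, match floxed sites by time since attachment, which means collecting them on day 5.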